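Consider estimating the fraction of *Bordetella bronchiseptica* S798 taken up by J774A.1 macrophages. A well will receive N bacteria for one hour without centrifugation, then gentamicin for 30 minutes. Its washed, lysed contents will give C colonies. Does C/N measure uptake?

Colonies arise from internalized bacteria, a fraction u of the inoculum, and leftover extracellular survivors, a fraction s. Thus C/N = u + s, with relative error s/u. Since u is about 0.0001, keeping error below 10% requires s below 0.00001.

The conventional 0.1 mg/mL may miss this target, as unconfirmed experience puts complete killing near 1 mg/mL. Therefore treat N bacteria in cell-free medium with 0, 0.1, 0.3 and 1 mg/mL for 30 minutes, wash, and plate everything. Choose the lowest dose giving no colonies while untreated bacteria grow. Because leaky macrophages admit gentamicin and lower u, also require lactate dehydrogenase release near uninfected levels.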